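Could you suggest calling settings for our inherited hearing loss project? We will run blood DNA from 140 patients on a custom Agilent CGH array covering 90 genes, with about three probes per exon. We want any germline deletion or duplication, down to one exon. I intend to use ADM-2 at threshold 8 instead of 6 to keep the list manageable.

Use 6, with Fuzzy Zero off. Threshold 8 discards real short variants while admitting long, shallow artifacts. Expect it to cost about half your true calls, though that fraction comes from one design and counts unvalidated database matches as true.

Shorten the list by amplitude. Require two or more probes and an absolute mean log2 ratio above 0.3, with at least a third of the probes (two in three-probe calls) above +0.5 for gains or below −0.8 for losses. Then inspect every profile, including rejected and uncalled regions, and confirm reportable variants by qPCR.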